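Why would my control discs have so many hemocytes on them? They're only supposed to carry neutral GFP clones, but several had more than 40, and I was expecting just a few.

My best bet is loosely attached hemocytes, especially if you washed the discs little or not at all. Eye-antennal discs also routinely carry clusters, while wing discs usually have fewer. Neutral GFP clones alone shouldn't attract many.

These are the causes I'd consider, likeliest first:

1. Too little washing. Variable numbers of hemocytes stick loosely to any disc, whereas recruited cells seem to grip harder. Fix for 30 minutes in 4% paraformaldehyde, then try three or four gently rotating 10-minute washes in PBS with 0.1% Tween-20. Antibody washes count too, and rough washing can strip recruited cells. This may not hold in every lab, so count controls and a known recruiting genotype after zero to five washes. Choose a point where only the controls are consistently low, and keep it constant.
2. Hemocytes stuck during dissection. They attach quickly to exposed or torn tissue. Dissect a few larvae at a time in cold PBS, rinse away the hemolymph and fix promptly. Match larval ages and exclude torn discs.
3. The larvae are stressed or immune activated. Crowding, contaminated food or a harsh heat shock can change hemocyte numbers. Use timed lays and 30 to 50 larvae per fresh vial, and shorten the heat shock if you use one. Melanized spots or lamellocytes in a bleed would support immune activation.
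4. The clones aren't really neutral. An FRT chromosome can carry a cell-lethal mutation, and dying cells attract hemocytes. Look for undersized clones and cleaved Dcp-1 staining, and switch to another FRT control stock if you find them. Check that the stock is what its label says, too.
5. The count includes other things. Clone fragments, debris or the myoblasts under the wing disc notum can mislead, particularly if your hemocyte label is also green. Count only nucleated cells with a hemocyte reporter, Hemese or NimC1 in a separate channel.

The quickest check is to see where the cells sit in your existing stacks. Clustering over clones suggests the fourth cause, while accumulation at torn edges suggests dissection. Next, process about ten discs each from your controls, siblings without clones and a wild-type stock together. If only clone-bearing discs are high, suspect the clones; if siblings are also high, suspect background or shared treatment.

If all three are similar after calibrated washing and the larvae look healthy, accept that as your baseline. Keep the high discs in the dataset, score blind and compare wash-resistant hemocytes per disc area against identically washed, same-day controls.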